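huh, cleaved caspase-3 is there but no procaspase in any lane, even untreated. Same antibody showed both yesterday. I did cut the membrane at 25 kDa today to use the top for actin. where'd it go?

It's almost certainly on the top piece with your actin. Procaspase-3 runs at about 32 to 35 kDa, so cutting at 25 left only the 17 and 19 kDa cleaved fragments on the strip that saw the caspase antibody.

Wash the top piece in TBST, reblock for 30 minutes and put it in caspase-3 primary overnight at 4°C, at yesterday's dilution. If it's PVDF and has dried, rewet it in methanol first. Actin is at 42 kDa, so you usually won't need to strip. If it's bright enough to swamp the area, use another fluorescence channel if the host species differ, or do a mild strip. Should the pro band still be missing, check that region with Ponceau and rerun leftover lysate.

Next time, probe the whole membrane for caspase first and do actin afterward, or cut at 50 kDa and use vinculin on the top. Keeping pro and cleaved together also matters if you want their ratio, since separately probed pieces aren't directly comparable.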